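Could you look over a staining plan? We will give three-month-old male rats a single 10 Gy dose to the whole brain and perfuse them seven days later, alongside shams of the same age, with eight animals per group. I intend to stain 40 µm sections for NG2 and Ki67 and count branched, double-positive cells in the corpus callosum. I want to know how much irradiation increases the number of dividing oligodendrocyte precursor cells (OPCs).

Add Iba1 to the panel, and try it on a few brains from each group before staining the rest. Dividing microglia in adult male rats can label for NG2, and most remain branched, so your criteria would admit them. At your dose, age and interval they become about eight times as numerous. Dividing OPCs increase too, but a combined count might overstate their rise.

Include single-stain controls and a section without the NG2 primary. Take confocal stacks at 0.5 µm spacing, and call a cell Iba1+ only when Iba1+ cytoplasm surrounds its Ki67+ nucleus. For each group, calculate c, the Iba1+ fraction of NG2+/Ki67+ cells. Then use:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

The comparison between groups matters most, since the fold change is inflated only when c is larger after irradiation.

If both fractions are negligible, keep your double-positive counts. Otherwise, start by counting only Ki67+/NG2+/Iba1− cells, check on spare sections that PDGFRα marks the retained cells and not the excluded ones, and report both dividing populations per cubic millimeter.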